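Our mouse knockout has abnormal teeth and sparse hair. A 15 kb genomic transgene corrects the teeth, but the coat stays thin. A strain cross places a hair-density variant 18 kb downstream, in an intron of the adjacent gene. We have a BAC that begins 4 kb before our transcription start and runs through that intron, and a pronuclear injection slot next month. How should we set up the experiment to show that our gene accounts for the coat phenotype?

Change the DNA before using that slot. Your cross detects only sequences that differ between the parents. Hair follicle expression may also depend on invariant elements far upstream or beyond the mapped intron. With only 4 kb upstream, your BAC could contain the causal site and still fail.

1. Verify that an independent allele causes sparse hair and fails to complement your knockout. This makes a negative rescue interpretable.
2. Select clones extending far in both directions. Allow at least 25–40 kb on each side, and continue through the whole adjacent gene. Use one well-centered BAC if it covers everything. Otherwise, co-inject overlapping BACs, which can recombine before integration.
3. Inject at your facility's usual BAC concentration. Check founders for both ends, internal continuity and copy number.
4. Compare the full span with each component clone alone, the 15 kb transgene and nontransgenic mutant littermates. Include a marker-only control if you use a marker.
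5. Examine at least three independent lines per construct, with at least three assays each. Score hair and teeth separately, because correct expression in one tissue does not establish it in another.
6. If only the full span restores the coat, cut back one end at a time. Test a version with your gene disrupted to exclude rescue by its neighbor.
7. If nothing works, check for silencing and widen the region before dismissing the gene.

The flank sizes are a starting guess from one nematode locus, and mammalian enhancers can lie hundreds of kilobases away, so take more where the clones allow. Success would not itself prove that distant enhancers are involved, because long flanks may simply protect against silencing.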